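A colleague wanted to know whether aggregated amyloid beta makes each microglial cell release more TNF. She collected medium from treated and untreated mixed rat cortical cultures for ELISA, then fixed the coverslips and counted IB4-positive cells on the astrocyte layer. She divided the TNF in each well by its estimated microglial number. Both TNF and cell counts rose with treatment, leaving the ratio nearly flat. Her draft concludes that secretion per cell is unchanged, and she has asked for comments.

The conclusion depends on a denominator that may be wrong. In these cultures, IB4 can pick out round, activated microglia while ramified cells blend into the astrocytes. Untreated wells would lose the most cells from their counts, inflating their TNF per cell. If only a third were detected, that baseline would be three times too high, enough to conceal a substantial response.

She should restain the coverslips for Iba1, or repeat the experiment with matched medium samples, titrating the antibody until untreated cells show thin processes. In at least ten random fields per culture, chosen without viewing IB4, she should count all nuclei within Iba1-positive bodies. Multiplying that density by the growth area gives the number by which to divide each well's TNF. Round, IB4-bright cells belong in a separate fraction of that total.

Support for this staining gap is qualitative, so there is no standard correction factor. Scoring untreated fields by lectin first and Iba1 second will show her own shortfall. The claim of unchanged secretion should await the recount.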